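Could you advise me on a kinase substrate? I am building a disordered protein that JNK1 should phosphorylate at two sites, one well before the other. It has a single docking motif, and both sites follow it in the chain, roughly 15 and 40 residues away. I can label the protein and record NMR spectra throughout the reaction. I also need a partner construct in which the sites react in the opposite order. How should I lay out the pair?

The usual approach is to put the early site nearest the docking motif and trust tethering to favour it. However, distance has little effect on JNK1 rates about 13 to 43 residues downstream. Order there depends mainly on the acceptor residue and its flanks.

Keep your positions, since upstream sites react very slowly. Make the early site serine and the late site threonine, each followed by proline. Give them matching flanks, because a favourable context can let threonine outrun serine. For the partner, exchange only the two acceptors.

Assign peaks with single alanine mutants and fit each occupancy to p(t) = 1 − exp(−kt), confirming that both approach completion. Calculate r = k_fast/k_slow for each construct. With the early site at 90%, the late site stands at 1 − 0.1^(1/r). If the order fails to reverse, exchange the flanks along with the acceptors.

This guidance rests mainly on one scaffold, and results from other labs are mixed, so it may not hold everywhere. Check it by moving your docking motif and remeasuring the rates.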